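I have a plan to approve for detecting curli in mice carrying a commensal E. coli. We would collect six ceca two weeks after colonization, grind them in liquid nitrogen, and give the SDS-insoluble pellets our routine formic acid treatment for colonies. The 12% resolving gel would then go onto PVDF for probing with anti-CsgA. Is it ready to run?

What makes me hesitate is that the target has moved into thicker surroundings while the treatment has stayed the same. Whatever a reagent cannot reach goes uncounted. Immunologists see this with the receptor TIM-3: older cultured T cells keep much of it inside, beyond antibodies applied to intact cells, so staining can fall while total protein rises.

Here acid has to get at fibers mixed with gut debris. With Salmonella, a single treatment can leave tissue curli stuck in the well, possibly because the debris protects it, whereas three rounds release CsgA monomer and dimer. For E. coli this is only a suspicion, but if it holds, we would throw the evidence away with the stacking gel and report no curli.

So I want a pilot first, giving equal aliquots zero, one and three rounds. For the pellet from 50 mg of tissue, a round is 500 µL of fresh 90% formic acid, an hour at −80°C and 24 hours of lyophilization. We will blot the wells too, with uncolonized tissue alongside to check specificity. If one round is inadequate, three should shift signal from the well into the bands, and in that case every cecum gets three.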